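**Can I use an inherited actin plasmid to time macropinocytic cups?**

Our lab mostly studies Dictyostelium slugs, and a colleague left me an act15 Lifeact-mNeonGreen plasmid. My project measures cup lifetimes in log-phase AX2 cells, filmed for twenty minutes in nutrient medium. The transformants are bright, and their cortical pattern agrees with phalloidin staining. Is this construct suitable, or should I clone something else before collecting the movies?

**Best answer**

Use the plasmid you have. mNeonGreen with an exposed C-terminus can fade badly as Dictyostelium develops into slugs, which is why developmental work calls for placing it ahead of its partner or choosing Achilles. Your cells are growing in nutrient medium throughout, and Lifeact works in either orientation at that stage. Keep acquisition settings constant and time each cup from appearance to closure. Labs differ on whether they see the fading, so compare slug and growing-cell brightness yourself if your project ever moves into development.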